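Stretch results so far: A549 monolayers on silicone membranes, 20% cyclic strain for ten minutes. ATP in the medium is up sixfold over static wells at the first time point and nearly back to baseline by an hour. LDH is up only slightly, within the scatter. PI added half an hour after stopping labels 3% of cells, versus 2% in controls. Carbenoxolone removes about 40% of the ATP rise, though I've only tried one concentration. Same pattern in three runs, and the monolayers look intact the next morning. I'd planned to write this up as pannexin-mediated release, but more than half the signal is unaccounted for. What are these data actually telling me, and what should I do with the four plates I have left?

My best bet is that much of the remaining ATP escapes through brief membrane tears. These reseal within seconds to minutes, so PI at 30 minutes would miss them, and little LDH need escape. Your data show release without much death, but don't establish pannexin: carbenoxolone also blocks connexins, and your dose may be submaximal.

1. Use the first plate to test wounding. Stretch with fixable 10 kDa fluorescent dextran present at about 1 mg/ml, wash, then add PI at 30 minutes. Compare with static wells and dextran added only after recovery. This dextran is too large for pannexin, so labeled, PI-negative cells have torn and resealed.
2. On the second, compare vehicle with 10, 30 and 100 µM carbenoxolone. A plateau near 40% supports a second route.
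3. On the third, try another pannexin inhibitor, such as 1 mM probenecid. Check both drugs against your ATP standards for assay interference.
4. Keep the last to repeat the decisive result. If dextran is negative and inhibition stays partial, use it to test calcium-dependent, possibly vesicular, release with BAPTA-AM.

For now, write "partly carbenoxolone-sensitive ATP release." Naming pannexin 1 really needs a knockdown.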